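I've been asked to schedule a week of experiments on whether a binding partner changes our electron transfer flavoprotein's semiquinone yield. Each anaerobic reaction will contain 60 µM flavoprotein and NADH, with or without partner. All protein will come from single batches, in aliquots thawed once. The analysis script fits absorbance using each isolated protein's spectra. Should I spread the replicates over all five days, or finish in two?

Variation between preparations would be most people's concern, but single batches remove it.

What bothers me is that the script takes part of the answer as given. A model built that way bends its estimates around the premise, however much data it gets. Psychologists who preset how many places attract remembered dots can miss or misplace those places, because the fit cannot question their number.

My script cannot question how strongly the radical absorbs. If the complex absorbs less, every partner replicate will read low together, and five days would only make a false "no effect" more convincing.

A partner can dim the semiquinone while producing more of it, so the week needs rearranging. On day one I'll titrate flavoprotein with dithionite to its 377 nm maximum, mix it with partner, and compare against the dilution-corrected separate spectra, saving samples to check for radical loss. Days two and three go to replicate endpoints, frozen with and without partner, plus resting protein and 5–80 µM semiquinone standards. The last two go to electron paramagnetic resonance at identical, nonsaturating settings, and I'll take the yields from its double integrals.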